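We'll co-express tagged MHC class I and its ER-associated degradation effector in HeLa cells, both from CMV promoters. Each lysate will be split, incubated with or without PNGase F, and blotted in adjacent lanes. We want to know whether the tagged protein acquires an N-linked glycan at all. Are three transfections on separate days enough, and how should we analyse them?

Daily variation in transfection needn't trouble you, because each comparison uses two halves of one lysate.

Your setup does resemble a risky one, in which a protein is made faster than the cell can clear it. CMV-driven class I can persist despite abundant bound effector, probably through saturation of the degradation machinery. That is why turnover assays call for a weaker substrate promoter, with the substrate level chosen first.

It may well happen in your cells, but it distorts conclusions about how much protein is destroyed. You're asking whether an enzyme shifts a band, and surplus protein can't give that shift without carrying a glycan. Keep CMV, run your three transfections, and score each for faster migration after digestion.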